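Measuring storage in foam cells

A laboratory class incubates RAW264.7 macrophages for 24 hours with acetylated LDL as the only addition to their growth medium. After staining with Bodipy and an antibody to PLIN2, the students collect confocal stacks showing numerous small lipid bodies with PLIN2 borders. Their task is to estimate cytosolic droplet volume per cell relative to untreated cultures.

Most people would first count PLIN2-ringed Bodipy bodies as droplets, and here that is correct. Such rings can mislead when lysosomal processing is impaired, as with cholesteryl hemisuccinate-enriched LDL, where they may surround endolysosomal lipid. Results vary between laboratories, so anyone using that loading should check the ringed bodies for LAMP-2.

These cells received only acetylated LDL, whose cholesterol is released in lysosomes and re-esterified into true droplets. Segment the ringed bodies with fixed thresholds, sum their volumes per cell, and compare the totals with those of untreated cultures.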